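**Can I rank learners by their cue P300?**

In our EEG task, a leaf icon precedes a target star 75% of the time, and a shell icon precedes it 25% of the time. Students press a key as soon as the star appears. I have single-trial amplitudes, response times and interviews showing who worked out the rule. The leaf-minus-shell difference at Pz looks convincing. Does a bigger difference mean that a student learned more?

**Best answer:** It might only mean that they acted on the leaf more often. Someone who knows the rule but rarely prepares could score zero.

Within each student who reported the rule, pair shell trials with unused leaf trials of similar response time, trying 5, 10 and 15 ms limits. Average the leaf-minus-shell amplitudes. Then compare the fastest and slowest thirds of leaf trials. An effect that disappears with matching but returns as fast minus slow points to cue use, so assess knowledge by forced choice. Labs disagree about this pattern, so run both checks yourself.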